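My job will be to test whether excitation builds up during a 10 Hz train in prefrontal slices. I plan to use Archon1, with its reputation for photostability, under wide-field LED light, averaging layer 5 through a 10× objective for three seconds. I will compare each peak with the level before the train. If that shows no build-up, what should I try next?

Before raising the frequency, I should question comparing late light with early light from a whole region. Everything in the optical path contributes, and it need not hold steady. In running mice imaged through the skull, blood's light absorption can make calcium signals seem to rise and fall, the rise possibly reflecting vessel constriction.

My slices have no circulation, but they do fluoresce. If that glow dwindles, later peaks will stand on lower ground, and I could mistake real summation for none, or even for depression.

Photostability in laser-lit single cells cannot tell me the drift of a tissue average. With weakly excited Archon1, thin evidence points to a 4–5% loss over my sweep, probably from autofluorescence, which exceeds a single response. So my next move is to repeat the sweeps in the same field without stimulation, keeping light and duration unchanged. I will subtract that trace, divide by resting fluorescence, and compare the peaks again, trusting only build-up that exceeds the residual in a separately corrected unstimulated sweep.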